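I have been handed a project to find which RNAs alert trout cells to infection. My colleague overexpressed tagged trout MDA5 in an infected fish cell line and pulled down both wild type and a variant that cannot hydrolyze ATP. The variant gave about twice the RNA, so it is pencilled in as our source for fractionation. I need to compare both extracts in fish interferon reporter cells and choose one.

My first guess is half the activity per nanogram, with all the interesting RNA still present. But that assumes the variant catches its proper ligand as well as ever. Hydrolysis-deficient RIG-I brings down essentially inactive RNA, apparently because host duplexes fill a protein that cannot release them. Our fuller tube could likewise hold almost nothing we want. I cannot assume trout MDA5 behaves that way, so I will test it before fractionating.

I need irrelevant-protein and RNA-binding-mutant pulldowns from infected cells to locate background. I will transfect equal masses and use wild-type dilutions to turn corrected signals into relative activity, A. Then I will multiply by Y, the variant's relative RNA yield per recovered protein. A product around one fits dilution. A much lower product sends me to the wild-type extract, and a background reading gives me only a ceiling.

Before blaming competition, I will measure viral RNA in lysates and eluates, compare their 28S:18S ratios, and mix the extracts to see whether one suppresses the reporter.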